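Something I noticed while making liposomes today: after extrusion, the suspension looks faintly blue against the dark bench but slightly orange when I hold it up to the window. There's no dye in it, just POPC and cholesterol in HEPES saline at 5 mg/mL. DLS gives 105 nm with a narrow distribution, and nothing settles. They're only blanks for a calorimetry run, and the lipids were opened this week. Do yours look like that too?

That is just how a good 100 nm liposome suspension should look. The vesicles are smaller than the wavelength of visible light and scatter blue much more strongly than red. Against the dark bench you see the scattered blue light, while against the window you see what passes through, which is slightly orange. It is often called the Tyndall effect, and the same physics gives blue skies and orange sunsets.

With fresh lipids, a narrow peak at 105 nm and nothing settling, you can go ahead with the calorimetry. A few things will help the run:

- Keep the liposomes at 4 °C, ideally under argon or nitrogen, and use them within about a week. Avoid freezing, which changes their size.
- Use the same bottle of buffer for the liposomes and all other solutions, since small mismatches give background signals.
- Bring them to room temperature and degas gently for 5 to 10 minutes before loading.
- If you need accurate molar values, run a Stewart or phosphate assay, as some lipid stays in the extruder.
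- For DSC, expect no main transition in a normal scan, because POPC melts at about −2 °C.

The colour also makes a handy storage check. Take a photo today, and repeat the DLS if the suspension later looks milkier.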